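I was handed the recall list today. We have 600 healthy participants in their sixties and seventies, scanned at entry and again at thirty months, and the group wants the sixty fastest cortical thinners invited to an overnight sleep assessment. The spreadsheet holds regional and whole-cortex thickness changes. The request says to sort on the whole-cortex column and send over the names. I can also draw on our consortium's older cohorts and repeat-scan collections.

The list is only useful if people at the extreme really are thinning fast, so I need the reliability of that column. My instinct is to trust it because it averages away so much noise. Yet it also averages away whatever is regional in each person's true thinning. In healthy adults those reductions are about proportionate, so I should expect something like a typical region, perhaps a bit better.

First I'll confirm that all the images, including the consortium's, went through longitudinal processing.

For true slope variance, S, our spreadsheet is no good, since much of its spread will be error. I'll use similarly aged consortium members with a minimum of four scans covering more than four years. After taking out curved age trends, sex and scanner effects, I'll fit slopes in percent per year and compute their variance. It will be slightly inflated by noise, and possibly deflated by fast decliners dropping out.

For error variance, E, I want repeats separated by days or weeks, because pairs from one session can share errors. E is half the variance of their percentage differences.

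Our visits sit 1.25 years either side of their midpoint, so T = 2 × 1.25² = 3.125. I'll compute R = S/(S + E/T) for every column, keeping S and E visible.

Some region will probably beat the mean, but I shouldn't seize on it. Winners change between datasets, so I'll swap source cohorts for both components and see what holds up. Wherever people have three or more scans, I'll also check their E/T against their squared slope standard errors.

Now for the consequence. If R were a quarter, my sixty would on average be only about a quarter as far from normal as they appear. In that case I'll recommend a five-year scan before selection. It would raise T to 12.5, which buys far more than sorting on the global column.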